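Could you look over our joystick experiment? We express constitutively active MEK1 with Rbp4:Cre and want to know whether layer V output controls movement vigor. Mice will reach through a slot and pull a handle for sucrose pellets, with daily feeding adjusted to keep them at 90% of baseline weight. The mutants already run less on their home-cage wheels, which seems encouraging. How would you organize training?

Drop the weight target first. Your driver also activates MEK1 in the liver, enlarging it, and such mice can become ill and die on modest rations.

Keep every group freely fed apart from 2-4 hours before one five-minute joystick session daily. This schedule needs piloting for joysticks, so begin at two hours and verify that controls improve. Inspect body condition each day, ending fasts and involving your veterinarian if anyone sickens.

Reduced running might reflect liver disease, although that is unproven. Reproduce it with local viral activation before claiming that layer V controls vigor.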